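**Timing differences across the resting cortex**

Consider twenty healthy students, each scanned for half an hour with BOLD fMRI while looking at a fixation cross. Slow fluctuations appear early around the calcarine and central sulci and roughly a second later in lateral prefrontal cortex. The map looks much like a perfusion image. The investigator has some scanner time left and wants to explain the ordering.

The customary reading treats lag as blood travel time, but arterial arrival differs by only about half a second, whereas local hemodynamic response timing varies by seconds. The prefrontal delay therefore most likely reflects a slower local response. Even a simultaneous trigger can resemble a wave.

To test this, filter to 0.01–0.1 Hz, upsample to 0.2 seconds, and find the shift within ±6 seconds that maximizes each voxel's correlation with the gray matter mean. Retain peaks above about 0.3, checking that threshold against an autocorrelation-adjusted null.

Spend the remaining scanner time on a wide-field reversing checkerboard, 6 seconds on and 24 off. Map lags against the activated region's mean, center both maps, and correlate their shared voxels. Test the Fisher-transformed correlations across students. Agreement means the pattern can arise without travel. Similar delays occur within individual network signals, so global signal regression cannot be expected to remove them.

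Direct support is limited to visual cortex, and laboratories disagree, so run this check before adopting the interpretation.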